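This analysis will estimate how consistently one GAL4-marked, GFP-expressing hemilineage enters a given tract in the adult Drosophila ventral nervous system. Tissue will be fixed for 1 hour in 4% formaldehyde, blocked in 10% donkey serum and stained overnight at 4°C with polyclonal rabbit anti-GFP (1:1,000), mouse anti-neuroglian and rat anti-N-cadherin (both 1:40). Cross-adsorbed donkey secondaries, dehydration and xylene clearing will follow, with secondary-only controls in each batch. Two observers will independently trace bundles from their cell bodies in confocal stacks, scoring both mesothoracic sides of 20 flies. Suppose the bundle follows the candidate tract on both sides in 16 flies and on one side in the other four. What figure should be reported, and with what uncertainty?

Let's count first: 32 sides from the bilateral flies plus four from the others give us 36 of 40.

Could the polyclonal anti-GFP be labelling native proteins? Secondary-only controls wouldn't reveal that. However, to change a score, the background would have to mimic a continuous bundle arising from the right cell-body cluster. At 1:1,000, with two observers tracing from the somata, that is very unlikely.

We should also ask whether two sides of one fly are independent. If each entered the tract independently 90% of the time, we would expect about 16.2 bilateral flies, 3.6 unilateral flies and 0.2 with neither. That is almost exactly what we have, so there is no sign of clustering, although 20 flies can't exclude some. Scoring each fly as 1 or 0.5 gives a standard error of 4.6 percentage points, essentially the same as the binomial 4.7.

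We report that the hemilineage enters the tract in 90% of mesothoracic sides (36 of 40, from 20 flies), with an approximate 95% Wilson interval of 77% to 96%. Alongside it, we state that entry was bilateral in 16 of 20 flies (80%, interval 58% to 92%) and present on at least one side in all 20.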